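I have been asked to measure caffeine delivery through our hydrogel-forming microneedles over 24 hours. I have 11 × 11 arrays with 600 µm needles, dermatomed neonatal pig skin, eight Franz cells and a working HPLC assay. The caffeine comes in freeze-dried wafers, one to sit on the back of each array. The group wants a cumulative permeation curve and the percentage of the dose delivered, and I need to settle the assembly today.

My first concern is what keeps the needles in the skin. They have to take up water from the tissue before anything can diffuse through them, so an array that lifts early delivers nothing.

That becomes awkward when the donor is filled with a liquid such as PEG 400. The backing has to stay open to the liquid, the vehicle hardly swells the hydrogel, and a loose mesh weight can let the array come out. That situation calls for a rigid open grid clamped over a thin spacer.

My caffeine is in a wafer, though. There will be no pool of formulation around the array and no need for a passage through the weight. An ordinary weight can press on the wafer, which presses directly on the backing. I will use the conventional assembly.

1. I will confirm that the receiver buffer can dissolve the whole dose with plenty to spare, then fill the cells with degassed buffer and let them warm with stirring.
2. I will fix intact skin to each donor chamber and support it on dental wax.
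3. I will press each array in for 30 seconds, having checked insertion on a spare piece of skin.
4. I will centre the wafer on the backing and put our usual weight on top.
5. I will clamp the donor to the receiver, clear any bubbles beneath the skin, and seal the donor and sampling arm.
6. I will prepare control cells with wafers but no needles.
7. I will sample from 15 minutes to 24 hours, replacing each withdrawal with fresh buffer.
8. On dismantling, I will check that the needles are swollen and embedded, then stain the holes with methylene blue.

The cumulative amount is the current concentration times the receiver volume, plus everything removed in earlier samples. Dividing by the wafer's caffeine content and multiplying by 100 gives the percentage delivered.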